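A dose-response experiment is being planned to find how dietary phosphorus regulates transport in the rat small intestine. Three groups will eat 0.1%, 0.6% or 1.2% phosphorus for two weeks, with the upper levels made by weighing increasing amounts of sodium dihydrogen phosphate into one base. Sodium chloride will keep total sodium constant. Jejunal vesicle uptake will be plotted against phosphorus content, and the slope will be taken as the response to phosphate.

Each point on such a plot arises from adding a salt that delivers two things. At blood pH, n moles of dihydrogen phosphate release about 0.8n moles of protons. Added acid is thus proportional to added phosphorus, and no slope can separate them, even at constant sodium.

To break that link, fix pH while varying total phosphate. Acid-base equilibrium gives the required dibasic mole fraction, f = 1/(1 + 10^(pKa − pH)). For pKa 7 and pH 7.2, f is approximately 0.6.

Starting amounts per kilogram are 18.9 g K2HPO4 with 8.1 g NaH2PO4 for the middle dose, and 41.3 g with 17.7 g for the highest. Since f is only an estimate, bring all three foods to the same measured slurry pH. Compensate for both cations, synchronize feeding and sampling, and follow urinary pH and blood bicarbonate.

An upward slope needs particular care, because increases seen on acidic diets have not recurred on matched diets. Support for blaming acidity is slight and reports conflict, so include an unblended top dose and see whether the two versions diverge.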